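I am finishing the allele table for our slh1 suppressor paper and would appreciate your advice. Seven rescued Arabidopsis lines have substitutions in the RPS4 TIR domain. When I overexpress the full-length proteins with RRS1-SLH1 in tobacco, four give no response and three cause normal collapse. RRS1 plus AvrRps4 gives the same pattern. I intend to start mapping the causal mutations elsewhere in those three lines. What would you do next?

Test the substitutions in the isolated TIR domain before you map anything. Clone all seven into RPS4 residues 1–250 with GFP at the C terminus, and express each in tobacco without RRS1 or effector. Compare them around day three with the unmutated fragment and free GFP on the same leaf.

Your three active alleles may well be damaged. The overexpressed pair can conceal a sizable minority of TIR defects, although the frequency is poorly known, and switching triggers need not uncover them.

Blot the short and full-length proteins from tissue taken before collapse. Where accumulation is normal, enter an allele as impaired if it repeatedly gives reduced death in either construct. Reserve "candidate passenger" for those that work in both.

Then settle causation for the three lines, since a fragment might be sensitive to a change the plant tolerates. Cross each to an rrs1 knockout and to an rps4 rrs1 double knockout. If the first progeny are stunted and express defense genes while the second are healthy, the RPS4 mutation is your suppressor.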